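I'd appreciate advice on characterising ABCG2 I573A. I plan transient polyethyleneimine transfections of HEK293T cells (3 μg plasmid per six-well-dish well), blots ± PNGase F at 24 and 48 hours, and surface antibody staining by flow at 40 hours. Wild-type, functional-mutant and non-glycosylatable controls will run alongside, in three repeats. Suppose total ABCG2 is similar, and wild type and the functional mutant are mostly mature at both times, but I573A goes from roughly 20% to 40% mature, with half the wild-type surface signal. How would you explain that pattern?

I'll start by checking whether the numbers agree. If wild type is roughly 80–90% mature and I573A is about 35% mature at 40 hours, similar totals predict around 40% of the wild-type surface signal. That is close to half, so I needn't invoke altered antibody recognition.

Could 3 μg of plasmid be saturating ER folding capacity? Expression will be high, but wild type and the functional mutant mature well at similar loads. Overload might exaggerate the defect, but it cannot by itself explain one specific to I573A.

Then I compare timescales. Normal maturation takes roughly an hour to a few hours, far less than the 24 hours between samples. Each blot therefore reflects synthesis, export and degradation together. As transient synthesis levels off, stable mature protein can accumulate while immature protein is removed, so the rise from 20% to 40% isn't a conversion rate.

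I would explain the pattern as a partial folding and trafficking defect: I573A leaves the ER slowly or inefficiently, and the portion that matures largely reaches the surface. PNGase F should collapse both bands to the non-glycosylatable control's position. Endo H sensitivity would confirm that the immature band is pre-Golgi, and a pulse-chase would distinguish delayed export from degradation of molecules that never escape.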